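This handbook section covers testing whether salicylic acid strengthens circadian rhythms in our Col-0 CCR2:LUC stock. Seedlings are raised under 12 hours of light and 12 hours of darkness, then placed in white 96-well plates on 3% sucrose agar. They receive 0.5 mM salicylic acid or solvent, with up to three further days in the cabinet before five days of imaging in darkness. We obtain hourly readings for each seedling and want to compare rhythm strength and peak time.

1. Run a solvent-only pilot with zero, one, two and three light/dark cycles in the wells, keeping age at recording equal. Although extra cycles sound like useful recovery, they can progressively damp rhythms and delay peaks by about an hour each. The cause is unknown and the evidence comes mainly from one reporter in one laboratory, so we need our own baseline.

2. Choose the shortest stay that allows treatment, and use it for every group. This is the most important decision, because unequal stays can create a difference by themselves.

3. Finish entrainment on growth plates and transfer late in the light period, at about six days old. If no pretreatment is needed, image from that dusk. Stagger sowing and loading around camera bookings so that scheduling never lengthens the stay.

4. Load enough seedlings to cover the pilot's losses. Divide the number of fits needed by the fraction expected to fit. Three cycles may cost roughly a quarter, in which case 24 fits require 32 seedlings.

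5. Apply FFT nonlinear least squares to hours 24 to 120 for all wells. A shared window of at least three cycles keeps fading traces comparable. Use the second circadian peak for phase and the standard deviation of period for precision.

6. Record the percentage of failed fits and give each a relative amplitude error (RAE) of 1. The group mean is then (sum of fitted RAEs + failures) / all seedlings, with larger values indicating weaker rhythms. Dropping failures would flatter the worst group.

7. Plot these measures against days in the wells and inspect damping. If solvent controls decline, stronger or earlier rhythms with salicylic acid may partly reflect protection from that decline. A single treated-versus-solvent comparison cannot reveal this.

8. Check period and leaf color. Salicylic acid can shorten period, and at 1 mM it can advance phase and cause chlorosis, so never add it routinely as a stabilizer.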